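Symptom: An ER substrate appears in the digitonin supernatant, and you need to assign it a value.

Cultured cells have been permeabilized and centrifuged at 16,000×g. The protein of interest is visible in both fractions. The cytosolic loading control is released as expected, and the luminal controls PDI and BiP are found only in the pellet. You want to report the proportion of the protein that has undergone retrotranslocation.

Likely cause: The signal may be free protein, vesicle cargo or a mixture. Transport vesicles and small membrane fragments remain in a 16,000×g supernatant. ER residents can miss them, particularly when the substrate travels toward the Golgi and the residents do not. Anything from a small part of the band to all of it may be enclosed. Support for this range is qualitative and narrow, so test your own protein.

Remedy: Add a high-speed spin and check whether the substrate is exposed.

1. Start with roughly two million cells in 100 µl of isotonic buffer containing 0.01% digitonin, on ice for 10 minutes. Titrate the digitonin for your cell type.
2. Pellet at 16,000×g for 10 minutes at 4°C. Retain the pellet and a sample of the liquid.
3. Ultracentrifuge the remaining liquid at 100,000×g for 30 minutes at 4°C, and retain both fractions.
4. Immunoblot each fraction. Accept the final supernatant only if Hsp90 is present and ERGIC-53, PDI and BiP are absent. ERGIC-53 reports the vesicles.
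5. Challenge each supernatant with trypsin without detergent, beginning with 0.3 mg/ml for one hour at 4°C. Survival indicates enclosure, provided that trypsin digests the purified protein or a sample containing Triton X-100. For confirmation, try immunodepletion without detergent, including an irrelevant antibody.
6. Scale the signals to equal cell equivalents. The soluble cytosolic fraction equals final supernatant / (final supernatant + both pellets).

If you can perform neither the second spin nor an accessibility test, report the original signal only as an upper bound on the free protein extracted.

Remaining checks: Cytosolic aggregates and protein stuck to membranes can sediment too, so examine the pellets by protease protection and flotation. If detection requires a proteasome inhibitor, the value reflects buildup rather than normal flux. Finally, rule out failed ER import by looking for signal peptide cleavage or evidence of earlier glycosylation.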